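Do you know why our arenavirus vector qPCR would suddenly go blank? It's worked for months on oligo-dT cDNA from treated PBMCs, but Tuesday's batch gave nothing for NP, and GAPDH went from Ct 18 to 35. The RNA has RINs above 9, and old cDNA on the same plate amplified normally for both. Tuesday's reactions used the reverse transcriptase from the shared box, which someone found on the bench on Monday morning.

The reverse transcriptase is almost certainly the culprit, having possibly spent the weekend warm. A 17-cycle GAPDH shift means roughly 100,000-fold less template, so NP would vanish too. Good RINs argue against degradation, and the old cDNA clears the qPCR reagents and instrument.

Remake the cDNA with a fresh enzyme. To confirm the cause in the same run, test Tuesday's RNA and a previously good RNA with both enzymes, and include a no-RT control.

- If only the fresh enzyme works, discard the shared tube and warn its other users.
- If both enzymes fail on both RNAs, replace the buffer, dNTPs, DTT and primer, which may also have sat out, and check the cycler program.
- If only Tuesday's RNA fails, suspect inhibitor carryover. Try a tenfold dilution, and clean it up if that helps.
- If everything works, something was probably left out of Tuesday's mix.

GAPDH should return to about 18. Don't record Tuesday's samples as NP negative, as the stored RNA should still give you a valid result.

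Keep oligo-dT for this series so it stays comparable. It picks up LCMV and Pichinde RNAs even though they aren't polyadenylated, possibly by priming internally. Its efficiency is uncertain, so if you ever need absolute copy numbers, run it side by side with random hexamers first.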